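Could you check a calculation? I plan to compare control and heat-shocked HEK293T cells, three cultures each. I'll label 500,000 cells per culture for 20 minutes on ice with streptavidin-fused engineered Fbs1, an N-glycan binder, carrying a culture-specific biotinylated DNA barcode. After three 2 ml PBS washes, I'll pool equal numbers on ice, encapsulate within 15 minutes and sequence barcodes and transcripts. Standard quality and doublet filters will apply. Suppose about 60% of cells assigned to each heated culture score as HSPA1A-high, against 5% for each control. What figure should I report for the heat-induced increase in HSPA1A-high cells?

The calculation assumes that each barcode identifies the culture a cell came from and that the recovered cells represent that culture.

The first risk is barcode transfer after pooling, since Fbs1 binds glycans noncovalently. Misassignment would pull the two groups together. For example, if 5% of cells in each group really belonged to the other, the observed 55-point gap would correspond to a true gap of about 61 points. However, streptavidin holds the biotinylated DNA very tightly, and its tetrameric structure allows several Fbs1 domains to grip the cell at once. Three washes remove most free label, and 15 minutes on ice allows little exchange. Any released label would also be spread across the pool, forming a weak background beneath each cell's own barcode. Cells with mixed signals would generally be discarded, so outright misassignment should be rare. The controls provide a bound as well: even if every HSPA1A-high control cell were a misassigned heated cell, their true value could fall only from 5% to zero.

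The second risk is that heat shock changes labelling or recovery. Surface N-glycans are abundant and should remain so after an ordinary heat shock, and assignment requires only that the correct barcode dominate. Badly damaged cells may fail the quality filters, but shifting 60% to 50% would require selectively losing a third of the cells that are not HSPA1A-high. Nothing described suggests such a loss. Handling on ice also suppresses new HSPA1A transcription in the controls.

The figure to report is therefore an increase of about 55 percentage points, from 5% to 60% of cells passing quality filters, with the same HSPA1A threshold applied to both groups. This can also be expressed as a 12-fold higher proportion, although that ratio is more sensitive to small errors in the control value. No correction for barcode exchange is warranted.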